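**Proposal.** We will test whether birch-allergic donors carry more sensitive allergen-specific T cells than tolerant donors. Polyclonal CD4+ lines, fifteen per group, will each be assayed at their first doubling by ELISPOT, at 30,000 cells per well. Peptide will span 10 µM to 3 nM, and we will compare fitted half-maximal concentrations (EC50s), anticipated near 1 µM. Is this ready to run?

**Review.** Unequal expansion is the usual objection, but assaying every line at first doubling answers it.

My concern is that one number will represent many unlike contributors, so those that don't differ can drown out those that do. In worms, extra peptide release from a few neurons can go unseen in the cells that scavenge it, probably partly because other neurons keep secreting.

Here, ordinary clones will determine EC50. A high-avidity minority in allergic donors would mainly add a tail at low doses, and you could mistakenly report equal sensitivity.

Evidence on how often such tails occur is thin, but your design should be able to see one. Please add 1, 0.1 and 0.01 nM and several no-peptide wells. Prespecify the lowest dose reaching twice background as the primary outcome. Since doubling the response alone roughly halves that dose, also show that backgrounds match and that any tail remains after normalising to each line's maximum.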